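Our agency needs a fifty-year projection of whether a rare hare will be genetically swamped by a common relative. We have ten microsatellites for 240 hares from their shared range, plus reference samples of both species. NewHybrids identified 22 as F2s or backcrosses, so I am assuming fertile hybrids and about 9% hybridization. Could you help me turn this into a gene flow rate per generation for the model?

Microsatellite alleles can reach the same length independently in species that never interbreed. With ten loci, NewHybrids may consequently label around a tenth of pure hares hybrids. Your 9% could be entirely error, and it does not yet demonstrate fertility. Check that input before projecting it.

1. Simulate pure and hybrid genotypes from references near and far from the shared range, then classify them using your existing settings. Multiply the fraction of pure genotypes miscalled by 240 and ask whether 22 exceeds that, allowing for uncertainty. The rough tenth is too weakly documented to substitute for this.
2. See whether the same hares are flagged by Structure at K = 2, in subsets, and with and without references. Unstable calls are suspect, and NewHybrids-only calls remain unresolved.
3. Genotype the 22 and the references at thousands of SNPs, and base any estimate of current gene flow on confirmed recent ancestry.

Meanwhile, include a scenario with zero gene flow. If SNPs reveal no admixture, these samples give no grounds for forecasting swamping.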